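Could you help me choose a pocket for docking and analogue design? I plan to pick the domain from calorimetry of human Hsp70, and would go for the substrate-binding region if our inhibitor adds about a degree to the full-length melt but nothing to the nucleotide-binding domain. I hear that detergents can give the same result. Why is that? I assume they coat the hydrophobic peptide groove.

CHAPS does give that pattern, raising full-length Hsp70's melting temperature by 1–2°C. The reason is unsettled. Nonspecific contact with the deleted region is one possibility, but the melts cannot single out the groove or your inhibitor's site.

Since labs get differing results, melt both your constructs with CHAPS at the inhibitor's concentration. A match leaves the location open without disqualifying the inhibitor, while an absent or opposite shift keeps the region a candidate. Either way, start pocket-based design only once you have a structure or saturable binding that requires that region.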